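Seeing many sister astrocytes side by side in three-week-old mouse cortex, you might conclude that these brain cells are still dividing briskly. Division has almost stopped. Sisters separate more slowly as the tissue matures, and some probably never part, so pairs remain common.

You might equally take constant fluorescence in a labelled bacterial wall to mean that nothing is being replaced. Inside host cells, however, residual probe can replenish the wall as quickly as it is dismantled. Both mistakes come from reading an amount without knowing its inflow and outflow.

**Exercise**

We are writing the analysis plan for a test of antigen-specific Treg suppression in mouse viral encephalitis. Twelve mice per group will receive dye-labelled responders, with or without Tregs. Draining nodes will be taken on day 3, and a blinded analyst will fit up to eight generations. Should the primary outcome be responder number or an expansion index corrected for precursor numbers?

**Solution**

Both outcomes describe only what remains in one place, and so both confuse staying longer with being made faster. Divided responders are lost by emigration, much as pairs are lost by separation and wall label by turnover. Antigen-specific Tregs appear to postpone that emigration in addition to restraining division. Day 3 nodes can consequently hold more responders, with more diluted dye, and either outcome could declare that Tregs promote proliferation. Precursor correction cannot restore cells that were never collected.

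Change the sampling before choosing statistics. Divide each group into four mice for each of days 3, 4 and 5, and take spleen and brain alongside the draining node. Report absolute responder counts and dye profiles by site and day. Where enough cells allow a fit, calculate the expansion index as ΣNᵢ/Σ(Nᵢ/2ⁱ), with Nᵢ cells in generation i. Specify in advance that suppression will be judged from the whole series, by less dilution and lower counts across sites with no increase in apoptosis.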